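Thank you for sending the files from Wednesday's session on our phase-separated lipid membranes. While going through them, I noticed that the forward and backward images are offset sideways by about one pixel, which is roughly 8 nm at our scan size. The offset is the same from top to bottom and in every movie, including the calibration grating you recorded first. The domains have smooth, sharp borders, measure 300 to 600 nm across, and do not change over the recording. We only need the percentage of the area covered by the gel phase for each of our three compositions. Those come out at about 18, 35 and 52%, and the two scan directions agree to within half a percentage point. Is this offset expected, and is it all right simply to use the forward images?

Yes, the offset is expected, and it is fine to use the forward images. A small lag in the scanner and feedback displaces features slightly along the direction of travel, so the two directions end up shifted relative to each other. A constant shift that also appears on the grating is just what this produces.

Shifting an image sideways does not change the domain areas, and your agreement to within half a percentage point confirms that any effect is negligible beside the 17-point steps between compositions. There is no need to correct or repeat anything.

For the final numbers, use the same procedure throughout, flattening on the fluid phase and placing the threshold midway between the two peaks of the height histogram. As the domains are static, count each separate field as one measurement, and take your error bars from different fields or, ideally, independent bilayers.

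In the methods, you could write: "Gel-phase area fractions were measured from forward scans and agreed with backward scans to within 0.5 percentage points."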